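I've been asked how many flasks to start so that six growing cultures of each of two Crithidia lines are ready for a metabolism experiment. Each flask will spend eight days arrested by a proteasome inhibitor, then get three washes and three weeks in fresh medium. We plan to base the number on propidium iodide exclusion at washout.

Drug carryover is the obvious worry, but three washes should deal with that.

What bothers me is forecasting a demanding task from an easy test. Cells can pass the test with later requirements broken, so the forecast runs high. Algae stored in darkness can keep a respectable fluorescence ratio while carrying out no measurable photosynthetic electron transport. My stain asks only for a sealed membrane, and I need division, so I could start too few flasks.

Drug-arrested Leishmania can exclude dye yet mostly fail to regrow, for unknown reasons, and the better-staining line can recover worse. In Crithidia that is only a suspicion. I'll pilot each line on our exact schedule, inspect weekly, and take the fraction of independent cultures regrown by three weeks, with a binomial interval. That sets the order: at 90% recovery, eight flasks should give me six, whereas at 25% I need 40 for 95% confidence.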